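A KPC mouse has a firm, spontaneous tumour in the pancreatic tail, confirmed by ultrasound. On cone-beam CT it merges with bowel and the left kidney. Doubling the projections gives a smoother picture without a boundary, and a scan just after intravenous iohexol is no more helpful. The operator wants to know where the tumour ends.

CT separates tissues by their X-ray attenuation. Tumour and its neighbours attenuate almost equally, so a boundary requires a difference in something like iodine content.

The iodine in a tissue equals everything that has entered minus everything that has left. Dense stroma and poor perfusion make entry slow, and iohexol clears too quickly to build up. However, slow entry can still produce a large total if an agent stays available and is retained. A dark early image therefore cannot predict a dark late one.

Which agents accumulate must be learned by observation. Fenestra LC, although designed for liver, does so in KPC tumours by an unknown mechanism. It mainly shows vessels at one hour, brightens the tumour unevenly by 24 hours, and can remain visible at six days.

The procedure follows from this. Inject the supplier's dose intravenously, wait a day, and scan. Since tumour patches span kidney to liver brightness, trace the whole mass by anatomy, including its dim parts. Support for this is limited, so confirm uptake by scanning the excised tumour beside liver, spleen and kidney.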